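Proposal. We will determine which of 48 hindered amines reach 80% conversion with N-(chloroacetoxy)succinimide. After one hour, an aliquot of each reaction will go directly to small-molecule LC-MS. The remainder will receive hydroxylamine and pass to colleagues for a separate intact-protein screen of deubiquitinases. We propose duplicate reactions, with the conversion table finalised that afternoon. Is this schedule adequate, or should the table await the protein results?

Review. I paused over the transfer of unpurified mixtures into a sensitive assay, because residues from one operation often diminish the signal in the next. Hydroxylamine can do so with certain deubiquitinases, including OTUD7B and ZRANB1, whose spectra may become too weak to reveal labelling. That could well happen in the separate screen.

To distort your answer, however, it would have to affect a measurement from which you calculate conversion. Yours comes from small molecules, sampled before either quencher or protein is added. Even complete loss of the protein signal could not move an amine across your threshold, and waiting would tell you nothing further about it.

Keep the duplicates, assess starting amine and product as usual, and finalise the table that afternoon.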